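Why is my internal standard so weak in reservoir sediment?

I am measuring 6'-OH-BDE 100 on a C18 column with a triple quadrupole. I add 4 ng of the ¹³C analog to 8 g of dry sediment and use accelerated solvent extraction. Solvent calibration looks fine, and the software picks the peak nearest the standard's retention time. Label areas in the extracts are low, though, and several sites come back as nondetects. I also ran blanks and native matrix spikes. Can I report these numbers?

Reintegrate first, because some of your missing signal probably sits just before the selected peak. Native and labeled 6'-OH-BDE 100 both transform, probably by rearrangement, into an unidentified OH-pentaBDE with the same transitions. Accelerated solvent extraction enhances the change, making the product easy to mistake for matrix interference. Your label compensates only if both forms convert equally and enough parent survives to measure.

1. Display a matrix spike alongside a solvent standard. Find the earlier product in both channels and note its offset. There is no established conversion fraction, so estimate yours from product area divided by total area.
2. Widen the window to hold both peaks plus the retention shifts you observe. Use the label, which you correctly added before extraction, to find the pair anew in each injection.
3. Keep a native peak only when it lines up with its labeled counterpart and has the confirmation transition. Leave out everything else, since other OH-pentaBDEs appear in these channels.
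4. Revisit the product position in all your nondetects. Flag any detection supported by that peak alone.
5. For standards, blanks and samples, compute R = (native parent area + native product area)/(labeled parent area + labeled product area). This is the essential change.
6. Refit the calibration as R = a × (native/labeled concentration ratio) + b. With your amounts, C = [(R − b)/a] × 4 ng/8 g.
7. Compare the product's fraction in the two channels. A mismatch points toward unequal conversion, standard impurity or an isomer underneath.
8. Recalculate label and native spike recoveries with the sums, and publish them beside the concentrations.

Summing assumes similar detector response for parent and product, which has not been verified. It also won't recover every loss. Absolute label recovery from sediment can stay below half, and corrected concentrations may be nearly twofold low, so let your native spikes show how accurate you are.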